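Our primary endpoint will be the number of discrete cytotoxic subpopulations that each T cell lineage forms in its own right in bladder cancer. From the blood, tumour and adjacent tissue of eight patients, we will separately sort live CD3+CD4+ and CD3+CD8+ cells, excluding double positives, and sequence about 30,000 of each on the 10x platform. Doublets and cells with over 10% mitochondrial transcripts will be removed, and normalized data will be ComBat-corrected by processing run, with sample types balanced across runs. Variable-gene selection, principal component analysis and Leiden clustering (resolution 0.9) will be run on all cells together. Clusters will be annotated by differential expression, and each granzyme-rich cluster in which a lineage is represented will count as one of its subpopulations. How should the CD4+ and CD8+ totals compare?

The totals depend on where the cluster boundaries come from. In a pooled analysis, CD8+ cells will probably supply most of the cytotoxic cells and so largely define the granzyme-rich clusters. CD4+ cells expressing granzymes will tend to join whichever of these they most resemble, even if alone they would form one group or a continuum. With about 30,000 cells per lineage, a few strays or sorting errors could make a lineage represented in nearly every cluster. Conversely, real CD4+ subdivisions could be merged. Batch correction and doublet removal will not prevent this, and the distortion falls directly on our endpoint.

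We will therefore use the sort labels to repeat variable-gene selection, principal component analysis and clustering within each lineage, counting only cytotoxic clusters that have distinct markers, recur across patients and persist across resolutions. The pooled map will serve to compare shared states.

As originally specified, the totals should come out equal or nearly so, largely by construction. Only the separate analyses can tell us how many subpopulations each lineage forms itself.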